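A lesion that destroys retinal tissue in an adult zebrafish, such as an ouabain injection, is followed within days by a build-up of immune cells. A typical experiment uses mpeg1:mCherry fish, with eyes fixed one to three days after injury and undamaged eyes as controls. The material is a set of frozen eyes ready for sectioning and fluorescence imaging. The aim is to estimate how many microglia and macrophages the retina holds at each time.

Stain for L-plastin and count the positive cells whether or not they show mCherry. This rule follows from how a reporter count arises.

Let N be the number of leukocytes and p the fraction with visible reporter. Counting red cells gives pN, so the apparent fold increase equals the true increase multiplied by p(injured) / p(control). In healthy retina, p is essentially 1. At 24–72 hours it is lower, because many cells that look like macrophages lack signal. Recruits may express the reporter slowly, or activated cells may turn it down. The error therefore does not cancel, and controls cannot reveal it. Counting double-positive cells also gives pN. We need to measure N directly.

1. Cut 5 µm cryosections and keep the neighbouring ones. Block for 30 minutes in 20% goat serum, apply titrated rabbit anti-zebrafish L-plastin overnight, and follow with a green or far-red secondary for one hour and DAPI.
2. In three or four non-adjacent sections per fish, outline from the base of the outer nuclear layer to the base of the ganglion cell layer, or to the limit of dense DAPI where that layer is lost. Include the outer layers for a total retinal count.
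3. Count intact nuclei surrounded by L-plastin, excluding engulfed pyknotic nuclei.
4. Because swelling and thinning change area, normalise to length along the outer nuclear layer's base: cells per 100 µm = 100 × count / length in µm.
5. Calculate the missed fraction as 1 − (double-positive cells / L-plastin-positive cells).
6. Because N includes other leukocytes, stain neighbours for Mpx and with H&E at every time point. If neutrophils are rare and irregular, vacuolated, debris-laden cells dominate, N approximates microglia plus macrophages. Otherwise, subtract neutrophil density or report total leukocytes.

The evidence comes from one lesion model and gives no established value for p, so measure it at each time point.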